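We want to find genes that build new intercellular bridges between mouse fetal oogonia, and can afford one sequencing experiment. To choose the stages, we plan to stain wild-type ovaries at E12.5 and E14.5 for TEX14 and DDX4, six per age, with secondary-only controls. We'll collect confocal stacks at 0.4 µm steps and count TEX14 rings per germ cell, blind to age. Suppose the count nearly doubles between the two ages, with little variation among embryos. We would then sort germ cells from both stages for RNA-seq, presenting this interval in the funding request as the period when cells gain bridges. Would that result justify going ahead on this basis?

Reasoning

The count measures detectable TEX14 rings, whereas the proposal concerns new cytoplasmic connections. Blinding, six ovaries per age and fine optical sections make chance and observer bias unlikely. Weaker DDX4 staining at E12.5 would tend to undercount cells and inflate the early ratio, so it would not readily explain a rise.

Bridges arise through incomplete cytokinesis, with each division adding one cell and at most one bridge. A cyst of n cells therefore has n minus one bridges, giving 0.5 per cell in pairs, 0.75 in groups of four and nearly one in large cysts. A true doubling requires that the E12.5 population consist mostly of pairs or include many single cells. Cyst fragmentation makes that possible, but cyst formation has already been under way for about two days, and divisions are ending by E14.5 as cells enter meiosis.

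A rise could instead occur with little change in connections per cell. TEX14 accumulates at bridges as they stabilize, so young, narrow bridges may be too faint or small to score as rings, then become countable as they mature. Rings left from severed bridges could also inflate the later count. Either bias would be reproducible among embryos, and secondary-only controls would reveal neither.

That ambiguity matters for sequencing. The comparison would be dominated by meiotic entry and exit from mitosis, and genes that build bridges might be equally active or more active at the earlier stage. Selecting genes that rise with the count could therefore miss them.

The result alone would not justify the claim. Bridge maturation is a substantial risk, although not a certain explanation. Before committing the sequencing budget, bridges should be counted at both ages independently of TEX14, preferably by serial electron microscopy showing open cytoplasmic continuity. Until then, the request should describe this as the interval when detectable TEX14 rings increase.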